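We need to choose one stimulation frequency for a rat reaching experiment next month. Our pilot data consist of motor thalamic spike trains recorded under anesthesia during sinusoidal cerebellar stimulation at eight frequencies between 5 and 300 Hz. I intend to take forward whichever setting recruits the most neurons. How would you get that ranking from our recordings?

Count recruited neurons using the greater of |mean(exp(iθ))| and |mean(exp(2iθ))|, calculated from the spike phases θ at all eight settings. The most effective cerebellar frequencies often lock thalamic firing to two opposing points in the cycle. The first, conventional score then collapses, so relying on it could make you discard your best setting. The second brings those points into alignment.

Accept a neuron when its greater score clears a conservative 4.2/√N, where N is its spike count. Rank settings by the fraction accepted, and check that the winner survives other cutoffs. Confirm it in awake rats, whose tuning may differ.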